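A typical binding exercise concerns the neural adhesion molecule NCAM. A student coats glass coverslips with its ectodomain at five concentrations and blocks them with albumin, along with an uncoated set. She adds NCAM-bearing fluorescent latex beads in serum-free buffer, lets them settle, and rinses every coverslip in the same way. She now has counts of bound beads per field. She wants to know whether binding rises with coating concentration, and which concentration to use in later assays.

Analyze these counts in the ordinary way. Average the fields within each coverslip, subtract the mean for the albumin-only coverslips, and plot the result against coating concentration, with variation between coverslips as the error. If the curve levels off, choose the lowest concentration safely on the plateau. Confirm specificity with beads lacking NCAM, and label the axis as solution concentration, since the adsorbed amount was not measured.

More would be required with living cells. Within a day, even sparse cultures without serum can attach and extend axons on glass, apparently using proteins they deposit themselves. That background can conceal a coating's effect. Measuring density dependence then calls for glass passivated with polyethylene glycol, with the protein oriented on anchors of known spacing. Laboratories differ on this masking, so anyone plating cells should check a ligand-free surface over the full culture period.

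Here the adhering objects are latex beads, which make no protein and cannot build themselves a substrate. The albumin-only coverslips already measure their nonspecific sticking, so the coating series answers the student's question.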